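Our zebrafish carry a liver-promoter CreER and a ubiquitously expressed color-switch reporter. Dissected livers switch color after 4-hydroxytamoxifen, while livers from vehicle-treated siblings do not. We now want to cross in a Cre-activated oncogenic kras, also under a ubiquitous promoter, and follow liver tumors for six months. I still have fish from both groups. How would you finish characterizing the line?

Section whole fish, especially the vehicle-treated ones. A Cre transgene may be active outside its expected tissue without inducer, and your kras allele can be expressed wherever that happens. Even rare recombined cells matter if they multiply.

In mice, for instance, Pax8rtTA;TetOCre can leave the uninduced oviduct unmarked while recombining thymic epithelium, where RB family inactivation causes lethal enlargement. Whether your line leaks anywhere has to be measured.

Begin by listing where activated Ras could harm a fish, including muscle, pancreas, intestine, brain, skin and kidney marrow. Examine those sites and the liver in equal numbers of treated and untreated siblings of the same age. Confirm that the reporter is expressed there, co-stain the vulnerable cell type, and report switched cells as a fraction of that type.

Should any site switch, raise a small batch with the real kras allele, both induced and uninduced. Compare swimming, survival and histology with Cre-negative siblings out to six months, since healthy reporter fish cannot reveal oncogene effects. If uninduced fish develop disease, change drivers or shorten the experiment. Using less inducer will not help.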